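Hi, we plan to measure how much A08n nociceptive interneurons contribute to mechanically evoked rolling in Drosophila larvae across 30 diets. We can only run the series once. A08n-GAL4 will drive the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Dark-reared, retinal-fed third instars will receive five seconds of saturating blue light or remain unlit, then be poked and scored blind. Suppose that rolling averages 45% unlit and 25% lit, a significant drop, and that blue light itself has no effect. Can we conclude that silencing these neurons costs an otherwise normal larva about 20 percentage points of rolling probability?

We have a 20-point difference between lit and unlit larvae that all express Aion. To call that the cost of silencing in a normal larva, we need the lit neurons to be silent and the unlit ones to work normally.

On the lit side, we have excluded an effect of blue light itself, and blind scoring deals with observer bias. Aion stays open for minutes, so a saturating pulse should comfortably cover a prompt poke. Chloride channels can excite some neuronal compartments, but activating A08n promotes rolling, so the drop fits inhibition.

The unlit side is less secure. Dark rearing prevents photoactivation, but it does not guarantee that the protein is inert. We are combining a strong 20xUAS construct with signals that increase delivery to the membrane, and expressing it through development. Even a small dark conductance per channel, or the burden of overexpression, could then weaken A08n before we switch on the light. We do not know that this happens with Aion here, but nothing in the design would reveal it. If normal larvae rolled 65% of the time, for example, the full cost would be 40 points, and we would still see exactly our 45% and 25%.

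Can we tell whether 45% is normal? Rolling depends too much on force, handling and food for us to borrow a baseline. Nor will 30 diets average the problem away, since all share the construct and diet could alter its effect. With only one run, we cannot recover that baseline afterwards.

As designed, we can conclude only that light lowers rolling by about 20 points in Aion larvae, and we risk substantially underestimating the contribution of A08n. Before committing, we should compare unlit Aion larvae with background-matched, retinal-fed driver-only and effector-only larvae, and lower expression or change silencer if they roll less. We should then carry a driver-only group through every diet.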